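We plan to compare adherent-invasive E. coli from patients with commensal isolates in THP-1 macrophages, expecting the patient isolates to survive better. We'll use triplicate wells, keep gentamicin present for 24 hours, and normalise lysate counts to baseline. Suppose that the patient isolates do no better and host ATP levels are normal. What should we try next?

You would be counting only those still in residence, and such counts can match while turnover differs. Mice with poorly migrating macrophages can accumulate normal numbers in the abdomen, possibly because entry and exit both slow.

Your patient isolates might survive well but leave more often, dying in gentamicin and appearing cleared. You would then abandon a real difference. Bulk ATP can remain normal while scattered cells eject bacteria.

Measure release next. Wash twice, give two hours without antibiotic, and plate each well's whole supernatant and lysate. Sample several windows, since one misses earlier losses. Test every isolate for growth by plating macrophage-free supernatant at intervals, as optical density can miss early divisions, and shorten the window if bacteria multiply within it.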